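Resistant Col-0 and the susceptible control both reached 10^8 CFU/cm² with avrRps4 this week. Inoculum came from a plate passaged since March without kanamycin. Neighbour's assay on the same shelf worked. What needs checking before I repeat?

The strain has most likely lost its avrRps4 plasmid during passage without selection. Your neighbour's result makes the growth conditions an unlikely cause.

1. Patch 20 to 50 colonies from the old plate onto King's B with rifampicin, with and without kanamycin (25 to 50 µg/ml). Growth only without kanamycin confirms loss.
2. Restreak the glycerol stock on both antibiotics and confirm avrRps4 by colony PCR. If that fails, borrow a verified strain.
3. Check your dilution, since overdosing can swamp resistance. OD600 0.001 should give roughly 10^3 to 10^4 CFU/cm² on day zero.

Repeat with an empty-vector control, expecting Col-0 to hold the avrRps4 strain about two logs lower. If it doesn't, try your neighbour's Col-0 seed. From now on, streak from the freezer for each experiment.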